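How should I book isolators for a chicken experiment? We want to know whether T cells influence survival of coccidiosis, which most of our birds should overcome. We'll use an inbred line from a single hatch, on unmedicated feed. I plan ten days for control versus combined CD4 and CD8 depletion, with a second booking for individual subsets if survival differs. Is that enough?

Best answer: Your second booking depends on the idea that taking everything away must have the biggest effect. That can fail wherever the remains of a system interfere with its working. Protein mappers meet this when deleting part of a region kills activity but deleting all of it restores some, possibly because the stump misfolds or inhibits the rest.

A bird with only one subset is your partial deletion. If a lopsided response is worse than none, your first round could look uneventful, and you would cancel the very experiment that held the effect.

Doubly depleted animals can survive better than singly depleted ones, so a null combined result cannot clear either subset. That comes from one immunodeficient mouse model, and others disagree, so you need to check it in chickens.

Make one booking large enough for four concurrent groups: isotype, anti-CD4, anti-CD8 and both. Choose numbers to detect a single-depletion effect, allowing for three comparisons with control at 0.05/3. Extend the booking through recovery, provisionally three weeks, and keep depleting throughout. Record daily weights and late parasite burden, since birds may survive equally well yet recover or clear the infection more slowly.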